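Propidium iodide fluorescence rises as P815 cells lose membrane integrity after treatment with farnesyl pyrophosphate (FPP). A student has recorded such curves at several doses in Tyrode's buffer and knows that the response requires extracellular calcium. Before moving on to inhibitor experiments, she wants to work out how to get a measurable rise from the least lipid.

The signal reflects death, which requires both available FPP and calcium. Calcium can also precipitate FPP, so:

available FPP = added FPP − precipitated FPP.

With calcium present initially, that loss can begin before cells encounter the lipid. Withholding calcium should postpone both loss and death. Therefore, incubate washed cells with FPP in calcium-free saline for 10 minutes, then bring CaCl₂ to 2 mM and read immediately.

Expect to need roughly 9–12 µg/mL rather than Tyrode's 30–60. This mechanism remains unproven, so check it by reversing the order within one buffer.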